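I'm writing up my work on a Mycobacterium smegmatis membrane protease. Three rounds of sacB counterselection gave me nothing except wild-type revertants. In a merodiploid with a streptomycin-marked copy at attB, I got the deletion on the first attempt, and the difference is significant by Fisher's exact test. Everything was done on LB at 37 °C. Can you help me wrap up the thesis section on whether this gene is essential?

Writing "essential" now could attach that word to a gene whose null grows almost normally. Your statistic establishes a difference in recovery, which poor competition or sucrose sensitivity could also produce.

Test viability by evicting the integrated copy. Once you have verified that it is the deletion strain's only intact one, introduce an empty hygromycin attB vector. Separately, introduce the same amount of that backbone with the protease gene. Use LB with just hygromycin at 37 °C, and hold the plates for late arrivals. Identify streptomycin-sensitive colonies, confirm gene loss by PCR and Southern blot, and compare confirmed replacements per microgram.

Near-equal efficiency shows dispensability and delivers your knockout. Cure the vector by drug-free passage and screening, measure growth, and complement any defect. Replacement by only the protease construct supports essentiality on LB. Exceptionally rare nulls need sequencing for suppressors, while no replacement with either means moving to regulated depletion.

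Meanwhile, give your counts and write: "Deletions were obtained only in the merodiploid. A growth requirement is possible, but awaits removal or depletion of the integrated copy."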